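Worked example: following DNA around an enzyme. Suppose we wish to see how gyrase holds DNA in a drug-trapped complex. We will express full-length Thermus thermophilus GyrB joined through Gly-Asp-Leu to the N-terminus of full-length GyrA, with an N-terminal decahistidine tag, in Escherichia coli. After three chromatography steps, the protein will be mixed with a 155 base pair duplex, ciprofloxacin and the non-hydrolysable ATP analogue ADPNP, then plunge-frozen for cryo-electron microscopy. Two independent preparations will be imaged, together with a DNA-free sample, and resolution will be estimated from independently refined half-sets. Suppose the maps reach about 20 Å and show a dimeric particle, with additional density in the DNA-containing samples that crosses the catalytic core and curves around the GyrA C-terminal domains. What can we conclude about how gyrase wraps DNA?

Let's start with what we built. Gyrase normally has two GyrB and two GyrA subunits, so our fusion dimer has the right composition. Could the short linker jam it? The GyrB C-terminus already lies near the GyrA N-terminus, and eukaryotic topoisomerase II naturally joins the equivalent parts in one chain. To mislead us, the tether would have to reroute the DNA, yet the dimer assembles and the density runs through the core and around the expected wrapping domains. Serious distortion is unlikely, and a supercoiling assay against the separate subunits would confirm activity.

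Next, is the extra density DNA? Mobile protein domains could become ordered on binding and appear in a difference map. But a duplex is about 20 Å wide, so its path is traceable at this resolution, and ordering alone would hardly produce an extended track across the core and around those domains. Our 155 base pairs provide roughly 530 Å of DNA, enough for a central segment and substantial wraps on both sides.

We can therefore conclude that, in this trapped complex, DNA spans the catalytic core and its flanks bend around the GyrA C-terminal domains. That supports the model in which these domains guide adjacent DNA toward the ATPase gate for strand passage. We have the overall architecture of a state held by ciprofloxacin and ADPNP, while individual contacts, the drug's position and the order of movements during supercoiling remain beyond these maps.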